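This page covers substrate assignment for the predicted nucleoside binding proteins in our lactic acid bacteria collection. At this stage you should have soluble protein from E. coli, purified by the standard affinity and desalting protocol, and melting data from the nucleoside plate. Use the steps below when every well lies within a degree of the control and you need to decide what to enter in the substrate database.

1. Enter the result as unresolved. Host metabolites can survive purification inside the binding site and conceal shifts of around 10 °C.
2. Dialyse through four buffer changes, agitating strongly, because rebinding can defeat a single exchange. This step is required even though equilibrium calculations suggest that excess ligand should reveal binding anyway.
3. Rerun the nucleoside plate with 20–40 µM protein and 1–2 mM compounds. The true substrate may be among those already scored negative.
4. If it is still flat, unfold in 6 M guanidine hydrochloride to release stubborn ligand. Refold through two dialyses, filter, verify cooperative melting and rescreen.
5. Confirm shifts from about 2 °C upwards by calorimetry, since their size predicts affinity poorly. If stoichiometry is well below one, strip again and see whether it improves.
6. Open other compound plates only if stripped protein remains unresponsive, as an untested ligand is then more plausible.
7. Describe carryover as suspected unless mass spectrometry confirms it. The supporting evidence is indirect and covers few proteins.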